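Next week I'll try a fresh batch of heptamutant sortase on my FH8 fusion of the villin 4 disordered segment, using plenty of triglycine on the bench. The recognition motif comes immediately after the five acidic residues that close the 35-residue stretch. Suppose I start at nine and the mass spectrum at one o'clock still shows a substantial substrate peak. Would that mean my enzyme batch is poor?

I'd expect leftover substrate even with good enzyme. This direct junction is slow and unfinished at four hours despite the disorder, probably because of the acidic neighbors. With SrtA7M and 200-fold triglycine at room temperature, inserting one glycine before the motif gives over 90% in four hours, and a double G4S spacer finishes within 30 minutes. I'll run the double-spacer version beside mine and take spectra at both times. Faster conversion would implicate the junction. I'll investigate the enzyme, triglycine and buffer only if the spacer brings no gain.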